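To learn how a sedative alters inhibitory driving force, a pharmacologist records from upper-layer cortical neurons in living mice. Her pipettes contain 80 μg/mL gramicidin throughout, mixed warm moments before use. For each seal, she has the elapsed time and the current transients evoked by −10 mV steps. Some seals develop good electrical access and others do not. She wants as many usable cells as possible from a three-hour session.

Pores conduct in parallel, so series resistance falls as they accumulate. Ohm's law gives Rs (MΩ) = 10 / peak current (nA). With this warm, concentrated mixture, usable patches fall below 100 MΩ within about 10 minutes, and the remainder reportedly never become usable. Waiting T minutes therefore wastes T − 10 per failure, or 20–50 minutes under the usual 30–60 minute allowance. It follows that she should replace any pipette still above 100 MΩ at minute ten. Because that boundary rests on limited experience, she should plot her own time courses to check that successes comfortably precede it.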